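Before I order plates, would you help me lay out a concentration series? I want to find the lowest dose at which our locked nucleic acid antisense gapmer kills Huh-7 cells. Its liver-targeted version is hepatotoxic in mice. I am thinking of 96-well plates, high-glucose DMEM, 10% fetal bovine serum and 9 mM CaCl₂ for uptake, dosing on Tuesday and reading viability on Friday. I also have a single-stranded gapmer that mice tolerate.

Keep your schedule, and order glucose-free DMEM and galactose too. In Huh-7 cells dosed your way, one gapmer with that mouse profile kills markedly fewer cells in glucose than in galactose. If yours is another sequence, its response could differ, but glucose alone risks putting your toxic threshold too high.

Make the second medium with 10 mM galactose in place of glucose, keeping 10% serum and 9 mM CaCl₂. Give each medium half the plate. On Tuesday, dose both halves with 0.125, 0.25, 0.5, 1 and 2 µM of your gapmer. Include untreated cells, cell-free blanks and the tolerated gapmer at 2 µM on each side.

Wait the full 72 hours, since cell loss takes about three days. Subtract blanks, then divide by untreated cells from the same half.

If untreated or tolerated wells fare badly, adjust medium, calcium or dose. If nothing dies anywhere, confirm uptake and extend toward five days. Take your threshold from the galactose curve if the two gapmers separate better there, and from the glucose curve otherwise.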